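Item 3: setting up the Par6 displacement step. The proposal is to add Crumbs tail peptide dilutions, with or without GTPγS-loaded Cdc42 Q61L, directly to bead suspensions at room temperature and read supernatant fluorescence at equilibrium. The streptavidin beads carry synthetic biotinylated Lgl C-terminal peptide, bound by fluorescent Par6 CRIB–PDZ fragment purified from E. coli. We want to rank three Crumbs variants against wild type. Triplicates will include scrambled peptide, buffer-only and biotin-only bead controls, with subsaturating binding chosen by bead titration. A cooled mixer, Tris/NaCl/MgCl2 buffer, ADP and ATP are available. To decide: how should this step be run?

The beads carry a synthetic Lgl peptide, and the Par6 fragment comes from bacteria and contains only the CRIB and PDZ regions. There is consequently no aPKC in the mixture. With an intact kinase complex, nucleotide and temperature could change Lgl phosphorylation and release, but here ATP or ADP would have no intended target and would merely bind some magnesium. Cooling would likewise suppress no relevant kinase reaction, while slowing exchange and possibly shifting the affinities.

Cdc42 brings its own nucleotide, whose hydrolysis could in principle change the assay during incubation. The Q61L substitution and GTPγS both make that negligible, and the magnesium in the available buffer supports nucleotide retention. Cdc42 binding to the CRIB region can also alter the PDZ domain's affinity for Lgl as well as for Crumbs. This is part of the behaviour under study, and comparing each variant with wild type within the same Cdc42 condition accommodates it.

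The bead surface can adsorb Par6 nonspecifically, which the biotin-only beads will reveal. It also concentrates Lgl locally and encourages rebinding, but that chiefly slows the approach to equilibrium, and the readout is specified at equilibrium. Excess bead capacity could blunt competition, although the bead titration already sets a suitable binding range. Loss of the peptide anchor is unlikely because biotin binds streptavidin very tightly under these mild conditions.

Adding peptide also dilutes the suspension and may introduce counterions or nonspecific charge effects. Buffer-only and scrambled peptide additions cover these possibilities. Direct addition avoids washes that would strip weakly bound Par6, and reading the supernatant avoids scattering from the beads. Any effect of the fluorescent label is shared across all four peptides. The resulting midpoints will be apparent values, which suffice for ranking.

The step should therefore be run as proposed, at room temperature in Tris/NaCl/MgCl2, with the peptide dilutions added directly, with or without loaded Cdc42, and with the planned triplicates and controls. Neither cooling nor added ATP or ADP is needed.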